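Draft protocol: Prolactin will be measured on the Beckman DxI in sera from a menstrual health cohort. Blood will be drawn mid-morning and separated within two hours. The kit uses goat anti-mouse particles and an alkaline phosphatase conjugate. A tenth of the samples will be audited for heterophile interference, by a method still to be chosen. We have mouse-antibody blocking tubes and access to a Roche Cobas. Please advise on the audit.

Comments: Before choosing, notice that one candidate method supplies the very type of molecule that the assay captures. An audit reagent that takes part in the reaction can manufacture the discrepancies it was meant to detect.

The tubes would bring mouse antibodies into contact with your anti-mouse particles. This pairing probably explains their behaviour in the Beckman LH assay, where most sera are little affected but a substantial minority rise 2- to 40-fold, with no matching change on Roche. Whether prolactin does likewise needs checking. If it does, you would overcount interference and replace sound values with inflated ones. I suggest the following.

1. Base the audit on untreated serum measured on both platforms, and estimate their usual bias from those pairs.
2. To evaluate the tubes, run treated and untreated aliquots on both, with several interference-free sera among them.
3. Plot each treated/untreated ratio on a log scale, and flag changes exceeding 2.8 times the replicate CV. Don't let a quiet median or a nonsignificant test excuse individual jumps.
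4. Follow up untreated disagreements regardless of the blocking result.
5. Count a fall into agreement as evidence of interference. Record a rise confined to the DxI as a suspected tube artifact, and keep it out of the prolactin dataset.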